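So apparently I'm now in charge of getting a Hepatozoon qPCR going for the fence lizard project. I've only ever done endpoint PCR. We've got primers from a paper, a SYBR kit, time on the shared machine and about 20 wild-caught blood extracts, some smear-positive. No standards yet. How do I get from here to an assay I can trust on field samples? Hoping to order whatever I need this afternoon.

Build a standard curve, check specificity, then test the assay in lizard DNA. This afternoon, order a synthetic double-stranded fragment covering your amplicon plus about 20 bases on each side, low-bind tubes, filter tips, carrier such as yeast tRNA, and plates that fit the machine. First align the primers against Hepatozoon sequences from your lizards or close relatives, and check that the product is roughly 80 to 200 bp. If it is much longer, choose qPCR primers now. Check also whether they match Lankesterella or Plasmodium, which fence lizards can carry, and whether the machine needs ROX.

Start with 20 µL reactions containing 300 nM of each primer and 2 µL of extract at about 10 ng/µL. Use the kit's activation step, then 40 cycles of 95°C for 15 seconds and 60°C for 30 to 60 seconds, followed by a melt curve. While the standard ships, try annealing from 56 to 64°C with a smear-positive extract and water. You want one melt peak and one correctly sized band. Sequence products from a few animals to confirm their identity.

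Dilute the standard tenfold in carrier, from a million to ten copies per reaction, and run triplicates. Aim for 90 to 110% efficiency and an R² of at least 0.98. Then run about 20 replicates at a few low concentrations, taking the lowest detected 95% of the time as your detection limit. Keep the concentrated stock away from your setup area, because it contaminates very easily.

Next, run all 20 extracts neat and diluted tenfold. Expect a shift of about 3.3 cycles, with much less suggesting inhibition, and spike negatives with standard to check them. Every smear-positive should amplify. Some smear-negatives probably will too, so sequence those before calling them false positives. If you confirm with the endpoint primers HepF300/HepR900, a clean Lankesterella or Schellackia read doesn't rule out Hepatozoon, because that pair can favor them in mixed infections. Retest those animals with hemogregarine-specific primers, such as the HEMO pair.

For routine plates, include duplicates, standards, water and extraction blanks. Require the correct melt peak, repeat discordant wells and report copies per nanogram of DNA. A second peak slightly above yours may be a co-infection, so verify it by sequencing and don't quantify that sample, since both products fluoresce. If nonspecific products persist, move to a probe assay.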